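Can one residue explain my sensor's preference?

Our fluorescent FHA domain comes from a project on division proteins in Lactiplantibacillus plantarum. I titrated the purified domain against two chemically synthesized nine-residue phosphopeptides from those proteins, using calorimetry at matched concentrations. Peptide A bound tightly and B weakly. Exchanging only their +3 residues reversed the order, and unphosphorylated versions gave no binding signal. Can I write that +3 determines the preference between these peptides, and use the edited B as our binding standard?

Best answer: Yes, your reciprocal substitution supports that reading.

Attributing selectivity to +3 becomes risky when the readout is recruitment by whole proteins in cells. There, a surface beyond the phosphopeptide may help retain the domain, or one substrate may offer far more accessible phosphothreonine than its rivals. You used synthetic nine-residue peptides at matched concentrations. They have no distant surface to contribute, and you set the phosphosite supply yourself. There is no reason to model the full proteins or mutate the domain's outer loops for this claim.

Analyze the titrations normally. Subtract dilution heats, fit a single-site model, and check that the well-defined curves give a stoichiometry near one. Report dissociation constants with uncertainty from replicate runs, giving a lower limit wherever binding is too weak to fit.

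You can then write that the +3 residue determines which of these two phosphopeptides the domain prefers under your conditions. Edited B is a suitable standard, with its unphosphorylated version as the negative control. Keep buffer and temperature constant between batches.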